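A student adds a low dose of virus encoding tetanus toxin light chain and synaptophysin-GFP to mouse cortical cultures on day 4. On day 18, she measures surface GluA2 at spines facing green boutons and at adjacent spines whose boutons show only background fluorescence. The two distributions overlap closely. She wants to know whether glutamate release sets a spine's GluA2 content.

**1. Does the overlap show that release is irrelevant?**

No. Trace toxin can cleave VAMP2 without visible GFP, so she may be comparing silent boutons with other silent boutons.

**2. Would a stricter cutoff help?**

No cutoff separates equally dark boutons. How many are silent is poorly established, so she should stain for intact VAMP2.

**3. Which comparison should she make?**

She should infect sister cultures simultaneously and sparsely with toxin or reporter-only virus, then compare spines facing green boutons in each. Her controls then contain no toxin.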